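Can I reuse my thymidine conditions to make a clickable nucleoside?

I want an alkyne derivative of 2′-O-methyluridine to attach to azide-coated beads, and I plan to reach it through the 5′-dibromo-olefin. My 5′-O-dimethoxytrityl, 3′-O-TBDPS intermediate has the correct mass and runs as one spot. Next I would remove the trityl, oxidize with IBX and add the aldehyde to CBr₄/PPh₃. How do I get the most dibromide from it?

Benzoylate the uracil at N3 before you remove that trityl. Stir with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine for 3–4 hours at room temperature, work up, and then follow your sequence. Oxidation and olefination together should return about half the theoretical dibromide.

Thymidine tolerates a bare base, but your nucleoside can turn largely into polar material that heating will not convert. Reaction between uracil and the aldehyde is the suspected, unproven cause. Pilot the later alkyne step separately, since strong base may remove the benzoyl.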